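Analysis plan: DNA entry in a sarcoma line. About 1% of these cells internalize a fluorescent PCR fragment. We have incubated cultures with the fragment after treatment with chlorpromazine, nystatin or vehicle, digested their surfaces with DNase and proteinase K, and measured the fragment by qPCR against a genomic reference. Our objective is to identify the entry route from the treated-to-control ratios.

Interpretation will wait for a leakage check. Inhibitors can raise this signal roughly 5- to 30-fold despite digestion, apparently by damaging the other 99% of cells. Which drugs do so varies between lines.

We will repeat exposures with an impermeant dye to estimate the newly leaky fraction, d. Probe brightness in leaky relative to competent cells gives k. Leakage adds about kd/0.01 to each ratio, so we will accept only doses keeping this well below the decrease sought. Because this safeguard is unvalidated, we will also inspect cells microscopically.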